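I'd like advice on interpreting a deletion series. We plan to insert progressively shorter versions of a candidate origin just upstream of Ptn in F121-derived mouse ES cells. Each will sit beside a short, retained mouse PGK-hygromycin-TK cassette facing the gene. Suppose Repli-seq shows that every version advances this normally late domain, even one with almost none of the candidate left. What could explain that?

Test the cassette alone, in two independent clones against parental cells. At this site, a short mouse PGK cassette itself advances replication, while the human PGK version doesn't detectably do so. Stronger transcription, readthrough or sequences acting independently of transcription might be responsible, so blocking readthrough may not help. If your control shifts, first try excision or a short, terminated human PGK cassette. That advantage may not carry to other constructs or loci, and disappears when human PGK drives the long Ptn gene. Retest the control before interpreting any deletion.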